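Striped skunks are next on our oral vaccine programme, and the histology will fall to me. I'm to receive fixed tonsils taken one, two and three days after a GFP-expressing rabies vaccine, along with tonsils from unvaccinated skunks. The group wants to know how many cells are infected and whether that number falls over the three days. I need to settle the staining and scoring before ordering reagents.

The big decision is what makes a cell worth counting. If I insist on green, a drop in GFP could pass for a drop in infection. In fixed fox tonsil given SAD L16 GFP, some cells show nucleoprotein (N) but no detectable GFP, and the balance looks to move toward N on days 2 and 3. There are no numbers behind that impression, and skunks may differ, so I'll have to look for myself.

My order of work:

1. Stain every section with an N antibody in a colour well away from GFP, and add a nuclear stain.
2. Image all three days and the unvaccinated tissue at identical settings. Set both thresholds on the unvaccinated sections.
3. Find candidates in the N channel with green hidden. This is a practical way in, although its accuracy relative to GFP counting is unknown.
4. Turn green back on and mark each cell double-positive or N-only. GFP is my provisional sign of active viral gene expression. I need to be able to tell the two classes apart clearly for this to help.
5. Plot each class per square millimetre by day, along with N-only cells as a fraction of all N-positive cells.
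6. If N-only cells are common or becoming more so, add cytokeratin and a phagocyte marker, and look for intact cells with inclusions.

I mustn't skip that last step just because the cells sit in epithelium, since immune cells enter it too. N-only objects might be phagocytes holding antigen or remains of dead cells, and counting those would exaggerate ongoing infection. An intact epithelial cell with inclusions has been infected, even if replication may have stopped.

I'll order the N antibody now. Should N-only cells stay rare, GFP counts will do. If not, I'll score by N for intact epithelial cells with inclusions and tabulate phagocytes and debris separately.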